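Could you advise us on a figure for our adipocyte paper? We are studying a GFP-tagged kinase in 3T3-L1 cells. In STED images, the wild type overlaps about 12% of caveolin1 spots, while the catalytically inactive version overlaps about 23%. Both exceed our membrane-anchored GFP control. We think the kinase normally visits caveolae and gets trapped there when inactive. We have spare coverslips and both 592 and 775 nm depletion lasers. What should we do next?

Stain clathrin alongside the kinase and caveolin1, then ask whether individual caveolae far from clathrin still carry kinase. Your mutant might be accumulating on the rims of clathrin coats, which often sit close enough to caveolae to overlap them in STED. That would also raise your percentage, beat membrane GFP, and pass a randomization test.

For both constructs, start with live cells in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA. Shear off their tops with 2% paraformaldehyde through a 19-gauge needle, and postfix with 4%. Use your 775 nm laser for an Atto647N anti-GFP nanobody and for rabbit anti-caveolin1 with Alexa594. Use the 592 nm laser for mouse anti-clathrin heavy chain with Alexa488. On sister coverslips, replace the kinase with cavin1 to set a positive benchmark and with dynamin2 to set a clathrin-associated one.

Build a table with one row per caveola. Record whether kinase signal exceeds background within about 75 nm of the center, and how far away the nearest clathrin edge lies. Tally kinase on clathrin structures and their rims as well. Report the positive fraction overall, then for near and distant caveolae. Divide them initially at one caveolar radius plus your resolution, roughly 100–150 nm. This division rests on reasoning alone, so check that moving it preserves your answer.

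Next, compare kinase and caveolin1 radial profiles across about 100 aligned caveolae, looking at single examples for a subset hidden by averaging.

Either construct qualifies as caveolar if it follows caveolae, including distant ones, and outscores chance and dynamin2. If the mutant's gain occurs only beside clathrin, caveolar trapping is unproven, and correlative platinum replica electron microscopy can clarify its location. Check the endogenous kinase by antibody too. Short visits may escape detection on these fixed bottom membranes.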